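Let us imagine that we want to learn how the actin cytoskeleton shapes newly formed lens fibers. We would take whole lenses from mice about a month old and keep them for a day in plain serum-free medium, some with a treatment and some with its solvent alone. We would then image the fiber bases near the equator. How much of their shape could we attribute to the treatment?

A lens specialist would notice at once that this medium contains no FGF2. After a day in it, equatorial fibers lose their hexagonal bases and grow extra protrusions. You would be measuring your treatment against a distorted control.

So add 1 ng/mL FGF2 to both groups, using a medium such as M199 with 0.1% BSA. That keeps the youngest fibers near normal and supports their elongation. Please don't borrow the roughly 100 ng/mL used for epithelial explants. Even 5–25 ng/mL suppresses protrusions further and packs the tips more tightly, and our low dose already suppresses the normal protrusions of slightly older fibers. If you expect your treatment to reduce protrusions, also run treatment and solvent groups without FGF2, so that the effect cannot be masked.

Next, stain freshly fixed lenses and cultured controls with phalloidin, and compare two zones. Fresh fibers anchored at the fulcrum have smooth hexagonal bases, while those just detached begin forming posterior lamellipodia. If your controls have spikes among the hexagons, first try fresh FGF2 stock or a higher dose. If lamellipodia you need are missing, try a lower one.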